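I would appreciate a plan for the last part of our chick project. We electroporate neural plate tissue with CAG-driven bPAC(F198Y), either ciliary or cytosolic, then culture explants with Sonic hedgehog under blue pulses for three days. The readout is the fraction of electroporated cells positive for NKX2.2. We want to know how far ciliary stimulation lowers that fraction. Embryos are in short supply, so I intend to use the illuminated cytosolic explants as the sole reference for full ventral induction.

Make illuminated explants without bPAC your reference, and count the cytosolic group as a second treatment. Strong, prolonged cytosolic cyclase activity can suppress ventral fates in human GPR161-null organoids, as ciliary bPAC and forskolin do. If that happens in your explants, both groups will lose NKX2.2 and a real ciliary effect could look like nothing. This is not established for chick tissue, so add dark siblings for both constructs and compare their dark-minus-light changes, with a confidence interval. Call the cytosolic construct inactive only after showing that at your expression level and full three-day exposure.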